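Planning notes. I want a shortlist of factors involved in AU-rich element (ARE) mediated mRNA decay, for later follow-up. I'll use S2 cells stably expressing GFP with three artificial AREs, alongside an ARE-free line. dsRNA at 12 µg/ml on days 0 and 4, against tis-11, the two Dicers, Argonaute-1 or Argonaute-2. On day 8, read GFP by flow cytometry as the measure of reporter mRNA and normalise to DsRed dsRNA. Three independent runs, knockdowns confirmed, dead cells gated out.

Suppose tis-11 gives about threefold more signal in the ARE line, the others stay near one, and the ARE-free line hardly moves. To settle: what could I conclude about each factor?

The obvious reading is that Tis11 is needed for ARE-dependent repression and the other four are not. The steady ARE-free line argues against a general effect on GFP expression.

Fluorescence measures protein, so the threefold rise could reflect better translation as well as more stable mRNA. That distinction would matter for a mechanistic claim, but either outcome earns a place on a shortlist, and Tis11 belongs to the tristetraprolin family of decay factors.

The reading holds for this purpose. Shortlist tis-11 and measure reporter mRNA half-life during follow-up. Record Dicer-1, Dicer-2, Argonaute-1 and Argonaute-2 as showing no detectable individual requirement for this reporter at the depletion achieved.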